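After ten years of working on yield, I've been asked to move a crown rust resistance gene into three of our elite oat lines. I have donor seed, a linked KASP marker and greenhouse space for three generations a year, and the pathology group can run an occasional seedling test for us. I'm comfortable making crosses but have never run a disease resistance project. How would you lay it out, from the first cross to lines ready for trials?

I'd run three parallel marker-assisted backcrosses, allowing about two and a half years to trial seed.

- First, confirm that the marker distinguishes the donor from each elite, and have pathology find a few relevant isolates that the gene stops but that infect all three elites.
- Cross each elite to the donor, staggering sowings, and confirm the F1s by marker.
- Backcross three times. Genotype 20 to 30 seeds per elite each round, expecting half to be carriers, and advance the three or four most like the elite.
- Have BC2 plants rust tested, to catch recombination between marker and gene.
- Self BC3 carriers and genotype about 50 F2 plants per elite, keeping homozygotes from several families.
- Confirm resistance in their progeny with each isolate, beside both parents. Your gene may work equally well in all three elites, but some backgrounds weaken resistance, and a single isolate can miss that. Then multiply five to ten lines per elite, favouring those that resist as well as the donor.

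Trial them beside their recurrent parents, both in a rust nursery and under fungicide, which exposes any yield drag. If you can get background genotyping, two backcrosses will often do. If the marker fails in one elite, find another nearby or test seedlings each generation.

Oat crosses set few seeds, so make more than seems necessary and keep reserve seed. Ask pathology about local virulence before starting, too. Single crown rust genes often fail within a few years, so plan to combine yours with other resistance before release.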